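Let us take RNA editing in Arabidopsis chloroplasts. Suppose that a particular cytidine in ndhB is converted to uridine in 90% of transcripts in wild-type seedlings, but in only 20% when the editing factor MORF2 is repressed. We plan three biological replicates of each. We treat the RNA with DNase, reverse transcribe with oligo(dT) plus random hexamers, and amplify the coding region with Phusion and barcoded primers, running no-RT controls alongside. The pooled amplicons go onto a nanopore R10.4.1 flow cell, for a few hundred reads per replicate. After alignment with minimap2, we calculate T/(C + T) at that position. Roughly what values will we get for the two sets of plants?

Your ratio compares edited and unedited molecules within the same amplicon, so most losses during reverse transcription, PCR and sequencing cancel. The molecules are essentially identical, and the primers lie away from the site, leaving little basis for preferential amplification.

Basecalling errors need not cancel, because C-to-T and T-to-C miscalls can differ with sequence context. Could they inflate editing enough to hide the defect? To make 20% look like even 50%, nearly four in ten unedited reads would have to be miscalled as T. With R10.4.1 reads of amplified DNA, substitution errors are roughly a percent or a few. A symmetrical 2% error would turn your values into about 88% and 21%. Any modest disagreement with Sanger could just as well come from its uneven peak heights.

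The other difference that might not cancel is residual plastid DNA, which reads as unedited and could contribute more in plants with less ndhB RNA. Your DNase treatment addresses that, and clean no-RT controls would show that it is too scarce to matter.

You should get about 0.9 for wild type and about 0.2 for the MORF2-repressed seedlings. With roughly 300 reads, the sampling standard error is about two percentage points, so individual replicates should mostly fall around 0.86–0.93 and 0.15–0.25, plus any biological variation. The editing defect will be obvious.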